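Evidence that something is present overstates success when working takes further steps. An engineered helical protein may be folded and heat-resistant but grip its target weakly, possibly because the binding motif is held in the wrong position. Only a binding measurement distinguishes good variants from merely stable ones.

Therapeutic particles that interfere with influenza can also pass the easy test. Batches with ordinary particle counts sometimes protect cells poorly, probably because many particles lack the interfering RNA, so batches are chosen by measured suppression.

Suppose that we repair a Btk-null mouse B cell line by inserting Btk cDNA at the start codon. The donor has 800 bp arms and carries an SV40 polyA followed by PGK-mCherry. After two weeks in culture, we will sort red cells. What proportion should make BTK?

The colour establishes presence, much as folding or a particle count does. Making BTK additionally requires the native promoter to work, so redness may overestimate repair.

At human SH2D1A, a self-driven reporter downstream can accompany essentially no cDNA expression despite a polyA, possibly through promoter interference. A 2A linkage restores expression there. Some loci tolerate two cassettes, so the proportion at Btk must be measured:

1. Stain for BTK alongside wild-type and unedited cells.
2. Divide the background-corrected BTK-positive fraction by the red fraction, looking for nearly one.
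3. If it is low, check integration by junction PCR.
4. If integration is frequent, test stop-free cDNA-P2A-mCherry without PGK.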